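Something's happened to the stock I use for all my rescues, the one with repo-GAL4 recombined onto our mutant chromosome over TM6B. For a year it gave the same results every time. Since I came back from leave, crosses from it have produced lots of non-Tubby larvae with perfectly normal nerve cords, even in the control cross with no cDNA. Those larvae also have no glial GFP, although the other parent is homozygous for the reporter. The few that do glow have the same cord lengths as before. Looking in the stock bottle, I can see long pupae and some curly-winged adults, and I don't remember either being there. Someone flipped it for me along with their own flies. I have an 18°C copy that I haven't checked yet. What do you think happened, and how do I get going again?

Your bottle has almost certainly been contaminated, probably by a CyO stock during flipping. Curly wings mean foreign flies got in, and long pupae mean some animals no longer carry TM6B. With a normal third chromosome circulating, non-Tubby no longer identifies your mutants. Larvae that inherit it get neither the mutation nor repo-GAL4, which explains both the normal cords and the missing GFP. The glowing larvae still have the old phenotype, so your recombinant chromosome is still there and appears intact.

Check the 18°C copy today, and ask whether the same person flipped it. You want only Tubby pupae, no curly wings, and the extra shoulder bristles of Humeral on every adult. Curly can be weak at 18°C, so look again in progeny raised at 25°C. If it looks clean, expand it, keep the original cold, and run your no-cDNA control cross. Essentially all the non-Tubby larvae should glow and have the usual mutant cord lengths. You could be setting up rescues again in two to three weeks.

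Keep the bad bottle apart until that test passes. If the backup is also mixed, take 10 to 20 straight-winged, Humeral males and cross each singly to virgins from a clean third chromosome balancer stock, such as TM3, Sb/TM6B. After a few days, move each male to virgins of your usual reporter parent. Keep only lines whose father gives glowing larvae with the mutant phenotype, then intercross the Humeral, non-Stubble offspring from his balancer cross. Retest the finished stock, since its other chromosomes will have changed. Simply removing curly flies won't work, because a normal chromosome over TM6B can look just like your stock.

Your results from before the leave stand, but I'd repeat the crosses made since, and check any other stocks that were flipped alongside this one. Once it's clean, keep two copies flipped on different days, and write "all Tubby, no Curly" on the labels for whoever covers next.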